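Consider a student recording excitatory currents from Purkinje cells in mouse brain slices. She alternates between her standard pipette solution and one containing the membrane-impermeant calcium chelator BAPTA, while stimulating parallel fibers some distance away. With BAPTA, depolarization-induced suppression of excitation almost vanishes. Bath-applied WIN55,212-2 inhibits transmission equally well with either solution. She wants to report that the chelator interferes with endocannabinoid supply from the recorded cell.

Is she entitled to that conclusion? Recall when a normal WIN response can fool you. If a treatment reaches the presynaptic terminals, it may weaken CB1 signaling without visibly changing the response to such an efficacious agonist, probably because there are receptors to spare. Reports on this are mixed, so after that kind of treatment you would check your own preparation with 2-AG and a partial agonist such as THC.

Now look at where her treatment went. BAPTA entered one postsynaptic cell through the pipette, and it cannot cross the membrane. The CB1 receptors sit on the terminals of other neurons, which were never exposed. There is no receptor insult here for WIN to conceal, and extra agonist curves are unnecessary.

She should go ahead with the ordinary analysis. For each cell, she calculates suppression as 100 × (1 − amplitude after depolarization/baseline amplitude), and then compares the two solutions. Her reading stands: buffering postsynaptic calcium prevents the cell from supplying the retrograde messenger.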